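Dear student,

A thawed tube of mavirus, a small virus that depends on a giant one to multiply, may infect nothing. Its free particles reportedly fail after freezing, for unknown reasons, although the freezer is where anyone would put a valuable stock.

Likewise, microbiologists who digest the milk protein lactoferrin customarily stop the enzyme with heat. This can greatly weaken the digest's antibacterial action, possibly by unfolding active fragments. In both cases, a temperature chosen from habit spoils the very thing wanted.

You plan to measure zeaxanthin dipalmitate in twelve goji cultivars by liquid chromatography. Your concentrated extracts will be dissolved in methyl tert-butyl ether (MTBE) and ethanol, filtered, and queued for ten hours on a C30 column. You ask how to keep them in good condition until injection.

Habit would chill those waiting vials, and your ester is the vulnerable component. At 10 °C its signal can fall by about a tenth each hour, even with MTBE present, so the last cultivars would look poor. The resemblance has a limit, because the ester probably crystallizes undamaged. Your task is therefore to keep it dissolved.

Set the tray to 20 °C, where the signal holds for about a day, and handle oxidation by extracting with 0.1–0.2% butylated hydroxytoluene. Store the extracts dry at −20 °C, then dissolve them just before the run in one volume of MTBE followed by two of ethanol. Before committing the cultivars, inject your richest extract hourly for ten hours and confirm that its peak stays level.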